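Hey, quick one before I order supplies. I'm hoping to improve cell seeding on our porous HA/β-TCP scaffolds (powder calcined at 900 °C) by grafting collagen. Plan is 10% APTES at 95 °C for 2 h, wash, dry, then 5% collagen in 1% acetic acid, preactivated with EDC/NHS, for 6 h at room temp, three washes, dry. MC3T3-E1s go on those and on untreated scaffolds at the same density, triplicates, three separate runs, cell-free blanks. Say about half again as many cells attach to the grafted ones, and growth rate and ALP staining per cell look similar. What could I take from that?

The step I'd look at hardest is the acetic acid, because it dissolves calcium phosphate, β-TCP faster than HA. Could the cells be responding to altered mineral? Dissolution consumes the acid, so I'd expect roughly a few milligrams lost per millilitre. With a modest bath volume, that means light etching, and 95 °C is far too cool to transform the bulk ceramic. A 50% attachment gain would need a substantial mineral change, on a surface now largely covered by silane and protein, so this is an unlikely explanation.

APTES also leaves positively charged amines that can promote attachment themselves, and EDC/NHS works poorly near pH 3, so some collagen may simply be adsorbed. That limits what you can say about mechanism, but the coating would still have worked.

You could conclude that the treatment improves seeding by about half, most plausibly through collagen providing adhesion sites, with no evident change in proliferation or early osteogenic activity per cell. Any later increase in total ALP would reflect the extra cells. Go ahead and order, and keep the acid volume modest. Add an APTES-only group, soaked in collagen-free acid, if you want to credit collagen specifically.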